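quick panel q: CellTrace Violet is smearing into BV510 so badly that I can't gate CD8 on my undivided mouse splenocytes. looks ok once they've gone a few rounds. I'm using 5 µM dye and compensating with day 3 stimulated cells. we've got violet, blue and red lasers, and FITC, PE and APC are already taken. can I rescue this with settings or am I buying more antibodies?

You can probably rescue it. Your day 3 control is dimmer than your undivided cells, so compensation errors get magnified there. Use unstimulated cells labelled with CTV alone, at least as bright as any sample. Check they're on scale in both violet channels, lower the voltages if needed, and recalculate.

If the CD8-negative population straightens out but stays too broad, that's spillover spread, which compensation can't remove. Drop CTV to 1 to 2.5 µM, checking that late divisions still resolve, and titrate the CD8 antibody.

Failing that, buy one CD8 antibody in PerCP-Cy5.5 or APC-Cy7, whichever suits your filters. I'd go straight there if you need seven or so clean peaks.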